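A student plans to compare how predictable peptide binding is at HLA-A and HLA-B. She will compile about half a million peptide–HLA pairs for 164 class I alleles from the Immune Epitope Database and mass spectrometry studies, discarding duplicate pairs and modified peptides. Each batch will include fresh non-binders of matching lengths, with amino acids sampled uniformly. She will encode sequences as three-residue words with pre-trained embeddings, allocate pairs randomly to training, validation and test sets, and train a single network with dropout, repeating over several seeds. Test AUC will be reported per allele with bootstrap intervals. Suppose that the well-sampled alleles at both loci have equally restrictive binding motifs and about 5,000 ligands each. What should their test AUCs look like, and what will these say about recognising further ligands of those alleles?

Class I molecules bind short peptides, mostly of 8–11 residues, chiefly through anchor residues at position 2 and the C-terminus. A network learns these preferences, and AUC measures how often it ranks a true ligand above a non-binder. Against random sequences, this depends mainly on how restrictive the motif is and whether there are enough examples to learn it. Both are matched here, and 5,000 ligands is ample for so simple a pattern.

A random split will put some close relatives, such as length variants of one peptide, in both training and test sets. Could memorising them explain a high score? For that to matter, they would have to make up much of the test set, and the model would have to do poorly on unrelated ligands. Large ligand collections, however, come from thousands of different proteins, and unrelated ligands carry the same anchors. The motif alone separates them well from random peptides, leaving little for memorisation to add. Any small gain should also apply to both loci.

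The test AUCs should therefore be **high and similar for HLA-A and HLA-B**, roughly 0.95–0.99, with narrow bootstrap intervals, little variation between seeds and no systematic gap between loci. They will indicate that the network has learned each motif and should rank further ligands of these alleles above uniformly random peptides about equally well at both loci.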